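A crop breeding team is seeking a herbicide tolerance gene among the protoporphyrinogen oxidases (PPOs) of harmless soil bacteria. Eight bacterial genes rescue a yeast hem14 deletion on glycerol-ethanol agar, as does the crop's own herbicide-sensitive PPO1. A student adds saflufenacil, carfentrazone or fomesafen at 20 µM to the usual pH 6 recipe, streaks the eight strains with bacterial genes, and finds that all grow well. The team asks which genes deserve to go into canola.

Hold off on choosing genes until each herbicide has its own pH and dose that nearly stop the strain carrying the sensitive crop enzyme.

**Question 1. Why do the healthy streaks fail to establish tolerance?**

The sensitive strain might have grown equally well. Inhibition on agar can demand a few hundred times the enzyme's IC50, so 20 µM may be far too little. The recipe also handicaps saflufenacil, which probably enters cells in its neutral form. That fraction equals 1/(1 + 10^(pH − pKa)), and a pKa of 4.4 gives only 2.5% at pH 6, against 96% at pH 3. Acidifying everything is no solution, because carfentrazone loses activity at pH 3, an effect the equation does not predict.

**Question 2. How should the student repeat the work?**

Autoclave and cool two batches of agar before adjusting them to pH 3 and pH 6, since heat and acid together damage the gel. Using 100 mM stocks in DMSO, begin with saflufenacil at 500 µM in the pH 3 batch (5 mL/L) and carfentrazone at 100 µM in the pH 6 batch (1 mL/L). Make sure both stay dissolved, and log carfentrazone as acid or ester.

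Include herbicide-free plates of identical pH and solvent content, namely 0.5% and 0.1% DMSO. Every rescued strain should grow on them, and yeast with empty vector should not.

Run the crop PPO1 strain through twofold concentration steps at both pH values and select conditions that almost abolish growth. This matters because the starting figures derive from qualitative observations with a single plant enzyme and host. Finally, compare the candidates with that strain, using roughly four independent cultures each and judging them against their matching herbicide-free plates.

**Question 3. What if fomesafen never suppresses the crop PPO1 strain?**

Then yeast growth says nothing about fomesafen tolerance. The compound can kill plants yet leave yeast unharmed at 500 µM at either pH, so test it on isolated enzymes or plants. Even for herbicides that work, plate concentrations cannot rank potency or forecast field tolerance.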